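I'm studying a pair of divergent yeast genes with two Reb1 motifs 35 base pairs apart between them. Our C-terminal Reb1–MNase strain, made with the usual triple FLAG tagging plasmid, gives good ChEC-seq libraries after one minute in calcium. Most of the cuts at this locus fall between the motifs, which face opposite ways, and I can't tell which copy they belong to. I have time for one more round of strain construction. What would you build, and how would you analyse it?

Your fragment ends arise when calcium activates MNase swinging from the end of a bound Reb1 molecule. They record the DNA accessible from that attachment point. C-terminal Reb1 fusions cut mainly on one flank, so two opposed sites could both send cuts into the gap.

I would build an N-terminal fusion, which for Reb1 gives more symmetric cutting and should make the outer flanks informative. Don't spend the round on a shorter linker. It is unlikely to tighten Reb1's pattern, and on proteins whose tagged end is held far from DNA it can remove the signal entirely.

1. Join mature MNase, residues 83–231, through the same roughly 33-residue linker. Leave the FLAG repeats and cloning residues in, because they are part of the tether.
2. Check a structure prediction for folded domains and flexible stretches between the DNA-binding region and each end. Keep your present strain for comparison. If you do try a short linker, run its long counterpart too.
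3. Test the new strain on a gel before editing the locus. You want calcium-dependent smearing by around 2.5 minutes, while free nuclear MNase leaves DNA mostly intact. A fusion can be intact and support growth yet fail to cut.
4. Take several samples between 10 and 60 seconds. Choose by signal over background at established Reb1 sites, which will probably favour 30–40 seconds. Going on for minutes adds noise and weak sites.
5. Compute S = (fusion ends × G/N) − (free MNase ends × G/F) at every base. G is genome size, and N and F are the respective mapped fragment totals.
6. For each fusion, average S around strong, lone motifs turned the same way. Place that profile on each of your motifs in its proper orientation, then mutate the copies separately and see which cuts disappear.

Experience with linker length is limited to a few factors, so regard 33 residues as a working default and let your own single-site profiles decide between constructs.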